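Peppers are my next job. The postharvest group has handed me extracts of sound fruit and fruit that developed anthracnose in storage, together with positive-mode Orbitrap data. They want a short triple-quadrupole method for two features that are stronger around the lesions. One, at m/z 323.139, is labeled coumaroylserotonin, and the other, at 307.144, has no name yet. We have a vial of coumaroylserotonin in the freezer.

Tuning on that vial would be quickest, but it assumes I know which half of the amide holds the oxygen. Beer from Fusarium-infected malt can contain a convincing lookalike that gives cinnamoyl and has its extra oxygen on the amine. These peppers may well contain real coumaroylserotonin, so their own spectra must decide.

I will find the acyl ion and subtract it from 323.139. A fragment at 147.044 leaves 176.095, fitting coumaroyl with serotonin. One at 131.049 leaves 192.090, fitting cinnamoyl with oxygenated serotonin or an isomer. One at 163.039 leaves 160.100, fitting caffeoyl with tryptamine. Whichever the fruit gives becomes my product ion, and I will set its collision energy using lesion extract.

For 307.144, I will look for 131.049 and an amine ion near 177.103, which would tentatively suggest cinnamoylserotonin.

The vial is for spiking. If it adds a separate peak with a different acyl ion, I will drop the label and report relative responses under a putative name. Finally, my transitions must coelute with the original features and read higher in lesions than in sound fruit.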